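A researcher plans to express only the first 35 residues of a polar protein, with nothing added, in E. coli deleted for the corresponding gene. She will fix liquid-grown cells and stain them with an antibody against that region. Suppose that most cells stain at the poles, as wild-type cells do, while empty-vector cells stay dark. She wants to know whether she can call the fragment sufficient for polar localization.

Question 1. When can polar foci overstate what a short fragment does by itself?

They can do so when a fusion partner contributes to localization. The peptide TlsN, for instance, forms polar foci in liquid-grown E. coli when joined to mCherry, but very few when joined to monomeric sfGFP. An mCherry fusion alone therefore cannot establish sufficiency.

Question 2. Does that concern apply to her experiment?

It does not, because her fragment is untagged. The antibody arrives after fixation, so it cannot have helped the fragment reach the pole in the living cell. There is also no full-length protein to carry the fragment there, and the dark empty-vector cells show that the staining is specific. Comparing fluorescent tags would address a component that her experiment does not contain.

Question 3. How should she finish the analysis?

She should score coded images from independent cultures at a fixed threshold, divide the cells with polar staining by all cells scored, and present the controls alongside. With the supposed staining, she should report that the 35 residues are sufficient for polar localization under these conditions.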